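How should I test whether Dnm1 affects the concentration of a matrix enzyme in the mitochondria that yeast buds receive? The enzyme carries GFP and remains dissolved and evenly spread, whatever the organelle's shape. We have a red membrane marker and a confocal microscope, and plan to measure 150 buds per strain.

Removing a component and measuring only what gets inherited can mislead when another process takes over the sorting. With matrix aggregates, for instance, deleting DNM1 produces mitochondrial nets that gather the clumps in the mother and conceal the loss of fission.

That requires cargo that can pile up locally. Your enzyme stays uniformly dissolved, so nets have no clumps to collect, and dividing by volume accounts for differences in how much organelle arrives.

Use the ordinary dnm1Δ strain alongside its wild-type parent. Take stacks with identical settings at matched bud sizes, measure mitochondrial volume from the red marker, and compare GFP per unit volume between the strains.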